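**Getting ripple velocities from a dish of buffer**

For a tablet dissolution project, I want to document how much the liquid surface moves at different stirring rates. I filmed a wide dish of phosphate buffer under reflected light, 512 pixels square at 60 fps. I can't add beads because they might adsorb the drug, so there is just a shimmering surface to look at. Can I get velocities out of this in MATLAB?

**Top answer**

Yes, you can get velocities of the shimmer, though they aren't necessarily those of the liquid. Use KLT tracking, configured like this:

```matlab
t = vision.PointTracker('MaxBidirectionalError',8, ...
    'BlockSize',[129 129],'NumPyramidLevels',1);
```

A window a quarter as wide as your picture looks excessive, and it does blur local motion. However, the default 31-pixel patch may hold too little to tell one deforming ripple from the next, and extra pyramid levels offer it distant wrong matches. You then get big, spurious displacements that look like vigorous stirring. Matching lots of ripples at one level guards against that.

The 8-pixel round-trip allowance is deliberate too. Demand 0.25 pixels on a liquid surface and most trajectories may vanish.

Run `detectMinEigenFeatures` on plenty of starting frames, track 32 frames before and after each, and apply `diff` to the time-ordered positions.

This recipe hasn't been rigorously validated, so view the tracks on a short excerpt with widths of 31, 65 and 129, checking for sudden spikes and lost points. Keep the largest unless a smaller one jumps just as seldom.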